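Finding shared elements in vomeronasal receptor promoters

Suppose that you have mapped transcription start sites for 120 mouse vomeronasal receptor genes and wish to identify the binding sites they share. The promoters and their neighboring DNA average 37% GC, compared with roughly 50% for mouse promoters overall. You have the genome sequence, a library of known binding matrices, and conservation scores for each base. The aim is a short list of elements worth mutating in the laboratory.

Search under two backgrounds. A model fitted only to this DNA treats short AT-rich words as unremarkable, and can therefore hide real elements such as homeodomain sites.

Remove recent duplicates, then build one model from a few kilobases around your start sites and another from all mouse promoters. Run MEME identically with each, first on 200 upstream bases and then on 500. Add a Weeder search and pool every candidate, because generic backgrounds also lose motifs.

Scan with these candidates and the known matrices. Now control for composition with three tests, correcting for the number of motifs.

1. For k proximal sites and m sites in an equal adjacent upstream window, use a one-sided binomial test with k + m trials and probability 0.5.
2. Make 10,000 dinucleotide-preserving shuffles, and take p as the fraction reaching the observed count.
3. Compare conservation inside and outside sites with a one-sided rank-sum test.

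Favor motifs passing all three, but plot positions before rejecting others. This approach rests on one gene family, so confirm that it recovers any established motifs.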